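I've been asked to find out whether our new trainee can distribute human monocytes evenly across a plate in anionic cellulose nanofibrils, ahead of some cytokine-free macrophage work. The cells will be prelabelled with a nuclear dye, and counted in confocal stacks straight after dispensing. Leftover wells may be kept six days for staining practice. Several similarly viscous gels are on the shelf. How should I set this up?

The material is defined only by charge, and that would normally stop me, because chemically different surfaces can steer cells differently despite sharing it. In six-day cultures, phosphate gives about 80% CD206-positive cells, carboxylate 40% and sulfate 25%, for no known reason. For a high yield I'd want barely diluted 0.5% phosphorylated gel.

But that difference needs time to develop, and a readout that depends on phenotype. I'm counting labelled nuclei immediately. Whatever the leftover cells become can't alter how many landed in each well.

I'll take whichever gel is most plentiful and use it throughout. The trainee can mix in the cells and dispense 45 µL per well with a positive-displacement pipette, and I'll calculate the variation in counts.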